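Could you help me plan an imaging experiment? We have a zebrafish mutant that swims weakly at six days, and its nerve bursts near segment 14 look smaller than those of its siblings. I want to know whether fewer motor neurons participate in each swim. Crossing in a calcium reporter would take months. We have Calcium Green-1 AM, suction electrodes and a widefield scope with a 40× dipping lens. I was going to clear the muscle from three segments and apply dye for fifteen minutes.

Keep the muscle, and extend loading to a full hour. The dye probably enters motor axons within the muscle. Clearing it could sever the nerves you need for loading and recording and let dye reach interneurons, while fifteen minutes may leave cell bodies faint.

1. Mix 50 µg of dye with 20 µL of Pluronic F-127:DMSO (1:4), then dilute fiftyfold in Ringer's.
2. Under 0.02% tricaine, take just the skin off both flanks at midbody.
3. Incubate for sixty minutes away from light and rinse well.
4. Paralyze with 0.1 mM α-bungarotoxin, rinse out the tricaine, and image at 20 Hz while recording at an intermyotomal cleft.
5. Score cells as active when background-subtracted fluorescence rises 10% above rest, checking that cutoff against noise. Compare active fractions between genotypes.

Expect roughly four in five local motor neurons to load, with little sensory labeling. Even normal siblings will have silent cells. Selectivity has only been lightly checked, using Rhod-2 AM, so confirm it with that dye in a motor neuron GFP line if you can.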